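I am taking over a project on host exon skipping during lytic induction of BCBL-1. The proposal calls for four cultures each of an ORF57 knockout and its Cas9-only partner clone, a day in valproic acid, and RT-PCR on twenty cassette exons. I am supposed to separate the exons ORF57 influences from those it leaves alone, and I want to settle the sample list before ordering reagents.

Ordinarily I'd just compare the clones, but induced Cas9-only BCBL-1 clones have much less ORF57 than parental cells. That may hide the less sensitive exons.

I'll induce parental cells alongside, blot both clones against diluted parental lysate with an induction marker, and compare included/(included + skipped) across all three. With a low control and only the parent differing from the knockout, I'll try graded rescue. With a normal control or no differences anywhere, I'll try acute depletion in the parent to look for compensation. Four parental cultures go on the list.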